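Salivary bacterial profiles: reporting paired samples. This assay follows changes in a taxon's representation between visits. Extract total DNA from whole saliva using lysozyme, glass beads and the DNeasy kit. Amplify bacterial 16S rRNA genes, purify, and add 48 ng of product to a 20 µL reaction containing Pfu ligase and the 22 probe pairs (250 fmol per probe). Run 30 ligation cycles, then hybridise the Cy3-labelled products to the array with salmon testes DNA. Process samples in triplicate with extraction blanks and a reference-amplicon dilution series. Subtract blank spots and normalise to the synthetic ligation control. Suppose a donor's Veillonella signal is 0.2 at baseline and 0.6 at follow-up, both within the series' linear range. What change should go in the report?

Let's follow what the signal measures. We amplify bacterial 16S genes and load the same 48 ng each time, so we lose information about total bacterial load and retain Veillonella's share of the amplicon pool. That suits a question about representation. Extraction and amplification biases affect that share, but should largely cancel when we compare the same taxon under the same protocol.

Could human DNA interfere? Saliva contains plenty, but to create this difference it would have to suppress the baseline signal about threefold relative to follow-up, without similarly affecting the ligation control. After bacterial PCR, it should be a minor part of the input. Ligation also requires two adjacent matching probes, and hybridisation already takes place amid deliberately added salmon DNA. Carry-over is therefore an implausible explanation.

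Both blank-subtracted readings lie in the linear range, so we can take their ratio: 0.6 divided by 0.2 is three. We should report an approximately threefold increase, or about 200%, in Veillonella's relative representation among the amplified 16S genes, with normalised signal rising from 0.2 to 0.6. Those values are not percentages of the community, and they do not establish a change in cells per millilitre.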